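When the intended cells grow at a disadvantage, continued culture can hand the population to a rare alternative.

Hamster cell mutants lacking surface sugars illustrate this. A stock can harbour sugar-producing cells, whose source is unknown, that dominate within weeks. Binding tests then understate how much the sugars matter.

Heat-sensitive yeast offer another example. A strain may recover its unstable protein, possibly through a compensating mutation favoured during growth, and an unrelated deletion gets credit for the rescue. Both stocks keep their labels while their contents change.

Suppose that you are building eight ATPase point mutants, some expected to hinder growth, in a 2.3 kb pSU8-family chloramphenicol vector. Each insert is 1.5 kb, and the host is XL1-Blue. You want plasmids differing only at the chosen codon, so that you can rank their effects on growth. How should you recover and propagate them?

Costly constructs must again be multiplied before testing, giving fitter variants an opening.

| System | Intended state | Replacement | Error |
|---|---|---|---|
| Hamster cells | Sugar absent | Sugar producers | Sugar seems unimportant |
| Yeast | Protein scarce | Protein restored | Deletion seems helpful |
| Plasmids | Designed backbone | Probably more resistant form | Harmful mutant may seem mild |

Unlike the first two, the plasmid change lies away from the feature being studied. Standard chloramphenicol doses of 25–40 µg/ml can select host IS10 just upstream of cat, adding 1.3 kb beside an intact insert.

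Recover and grow all eight at about 10 µg/ml, raising this only if untransformed cells grow. Limit passages, and digest every variant with enzymes that release the insert without cutting IS10. Keep clones giving only 1.5 and 2.3 kb bands. Replace any showing a 3.6 kb band with an unaffected clone grown at the low dose.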